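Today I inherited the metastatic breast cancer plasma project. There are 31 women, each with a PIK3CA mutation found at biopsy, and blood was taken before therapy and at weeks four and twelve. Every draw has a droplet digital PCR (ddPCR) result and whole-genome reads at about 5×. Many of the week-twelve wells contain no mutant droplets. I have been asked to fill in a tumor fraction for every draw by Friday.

My first impulse is to enter "under 0.2%" for the negatives, twice the assay's 0.1% limit. But that would let PIK3CA speak for the entire genome, and some of these draws could hold plenty of tumor DNA.

I cannot simply paste in ichorCNA's numbers either. It can stick around 5%, even at 6× with low-purity settings, although it often goes below 3% or returns zero with tumor DNA still there.

So my priority is measuring our own floor. I need donors who were left out of the reference panel and patients whose low burden is established independently, all processed identically. Donors alone might flatter us. I will also split the positives into allele fraction quartiles and check the correlation in each, looking for where tracking stops.

Draws on a plateau get "unquantifiable," and zeros get "tumor DNA not excluded." Negatives well clear of the floor keep their estimates, flagged as possible ddPCR misses. For those I will pull the biopsy's copy number profile, the week-four profile and the scan reports.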